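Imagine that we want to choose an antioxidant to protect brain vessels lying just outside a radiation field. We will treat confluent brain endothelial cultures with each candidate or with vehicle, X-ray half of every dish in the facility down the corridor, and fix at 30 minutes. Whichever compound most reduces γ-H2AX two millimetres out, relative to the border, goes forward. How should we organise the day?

Organise it around leaving each dish where it was irradiated. Walking these cultures down the corridor before fixation lowers the distant signal relative to the border, and that is the very change you are calling protection. Carry only the treated dishes, and a useless compound could look good. Carry everything, and you are judging your candidates against a response that handling has already reduced. Unirradiated controls can't repair this, because they contain no bystander response to begin with.

So let the dishes settle on a warm stage, in medium that holds its pH in air. Expose them, keep your hands off for thirty minutes, and fix them right there. Do the same for vehicle dishes and unirradiated controls. After that, walk wherever you like.

You may ask why stirring the medium doesn't spread the damage farther. Perhaps it dilutes messengers that cells relay to their neighbours, though that is only a guess. You don't need the mechanism to plan the day. Reserve the irradiator for every waiting period, and pick your compound from dishes that stayed put.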